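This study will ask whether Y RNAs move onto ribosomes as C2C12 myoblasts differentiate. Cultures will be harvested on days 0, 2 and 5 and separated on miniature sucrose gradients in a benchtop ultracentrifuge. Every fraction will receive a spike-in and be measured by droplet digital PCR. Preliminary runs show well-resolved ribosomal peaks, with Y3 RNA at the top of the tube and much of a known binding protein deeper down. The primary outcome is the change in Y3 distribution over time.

Sample preparation will be calibrated before days are compared. Y3 may be detaching during lysis or centrifugation, and precise counting cannot recover that loss. Native or mildly fixed samples could therefore conceal a real change.

Myoblasts and myotubes will each receive 0, 0.5, 1, 2 or 3% formaldehyde for 10 minutes at room temperature, with cycloheximide present. After quenching with 100 mM glycine, cells will be washed and sonicated in lysis buffer on ice, a treatment that fixed polysomes withstand. Fractions will undergo proteinase K digestion and heating before extraction.

The endpoint will be spike-corrected copies at 40S and heavier divided by copies across the whole gradient. We will adopt one dose for all days, either where this ratio levels off or the highest that lyses both cell states efficiently. We anticipate about 2%, although its generality is uncertain. Peak broadening alone will not disqualify a dose.

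Controls will include the binding protein, eIF3, an unrelated small RNA and an unfixed pulldown. Because fixation can capture bystanders, differences will be reported as changes in comigration.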